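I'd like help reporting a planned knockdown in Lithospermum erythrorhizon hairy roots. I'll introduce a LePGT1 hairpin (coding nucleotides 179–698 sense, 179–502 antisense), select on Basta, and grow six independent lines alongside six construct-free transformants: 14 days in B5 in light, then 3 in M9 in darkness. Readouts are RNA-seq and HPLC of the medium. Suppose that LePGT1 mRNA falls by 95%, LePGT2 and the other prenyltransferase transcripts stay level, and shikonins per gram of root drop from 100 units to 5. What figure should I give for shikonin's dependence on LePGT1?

The HPLC signal measures shikonins that have been made and released into the medium. If LePGT1 were dispensable, removing 95% of its mRNA should leave that signal near 100 units, unless the construct suppressed production in some other way.

The most obvious alternative is silencing of related genes. The paired stem spans 324 nucleotides of coding sequence, and LePGT2 is similar enough that some small RNAs could recognise it. That would matter if LePGT2 carried much of the flux and were also strongly suppressed. However, plant hairpin silencing acts mainly by transcript cleavage, and LePGT2 and the other prenyltransferase transcripts stay level. Paired with a clear fall in LePGT1, this also shows that the RNA-seq distinguishes the genes. Translational repression without any mRNA loss is possible, but it is unlikely to account for a twentyfold effect.

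A second possibility is that the pigment is made but never reaches the sampled medium, since shikonins are lipophilic and cling to roots. Both groups share that tendency, and reducing an early biosynthetic enzyme gives no reason to expect twentyfold poorer release. Retained pigment would also leave the roots conspicuously red.

Finally, Basta can cause ammonium to accumulate, which inhibits shikonin production, and the construct-free controls cannot share that selection. Resistant lines detoxify the herbicide, however, and both groups receive the same growth period followed by ammonium-free M9. Provided that Basta is confined to selection, a carryover effect of this size is implausible.

The figure to give is about 95%. Suitable wording is: "Reducing LePGT1 mRNA by 95% lowered shikonins in the medium, per gram of root, by 95% after three days in M9 in darkness, with no detectable change in other prenyltransferase transcripts." This supports LePGT1 as the predominant enzyme for this step under these conditions. The remaining 5% could come from residual LePGT1 or from LePGT2, so the true dependence may be slightly higher.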